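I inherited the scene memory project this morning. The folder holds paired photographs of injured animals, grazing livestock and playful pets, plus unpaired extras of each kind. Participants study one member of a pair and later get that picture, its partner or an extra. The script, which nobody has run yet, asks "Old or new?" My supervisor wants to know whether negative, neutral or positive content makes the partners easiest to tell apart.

What would I press if the studied cows never came to mind? I would press "new" for their partner and be marked correct, exactly as if I had noticed the herd had moved. Forgettable pictures could win that way.

So I need a "similar" button for pictures resembling studied ones, scored on its own. For each person and content type, I'll calculate P(similar | partner) − P(similar | extra), then compare types within people. I'll list P(new | partner) − P(new | repeat) too, without calling it success, since it can rank emotional and neutral pictures the other way round.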